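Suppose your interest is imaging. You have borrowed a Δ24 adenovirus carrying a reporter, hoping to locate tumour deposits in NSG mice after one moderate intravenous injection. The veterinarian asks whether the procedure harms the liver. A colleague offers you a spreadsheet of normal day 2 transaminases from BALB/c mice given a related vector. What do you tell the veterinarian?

Say that you will measure ALT, AST and LDH in your own mice, against vehicle, at about 12 hours and again at 48–72 hours. The liver faces two threats. Arriving capsids can kill its Kupffer cells, with an enzyme rise that soon fades. Later, viral gene expression can bring injury severe enough to require euthanasia. Either sample alone can therefore falsely reassure you. Some vectors show only the first rise in BALB/c mice, but labs disagree about late injury, so check your vector and strain with a small time course.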